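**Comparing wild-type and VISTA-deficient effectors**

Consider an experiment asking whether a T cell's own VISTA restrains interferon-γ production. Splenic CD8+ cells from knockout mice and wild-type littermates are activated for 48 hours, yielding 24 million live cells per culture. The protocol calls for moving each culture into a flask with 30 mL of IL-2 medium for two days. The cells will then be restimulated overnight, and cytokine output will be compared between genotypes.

The transfer to flasks threatens to erase the difference under study. It leaves the cells at 0.8 × 10⁶/mL, and activated mouse CD8+ T cells lose surface VISTA within a day when seeded below approximately 3 × 10⁶/mL. Dense cultures retain it for at least 72 hours. Under the proposed protocol, wild-type cells may therefore enter the assay staining like knockouts. The procedure should be amended as follows.

1. **Calibrate the vessel.** Seed wild-type blasts at 0.5, 1, 2, 3 and 5 × 10⁶/mL. Measure VISTA before seeding, after 24 hours and at the planned endpoint, with knockout cells defining background. Adopt the lowest density that maintains both expression and viability. This is necessary because the threshold derives from one laboratory, and the volumes and feeding advice below are extrapolated.

2. **Limit the volume at every wash or split.** This is the decisive step. At the default density, maximum volume in mL = live cells ÷ (3 × 10⁶). Each culture here receives no more than 8 mL.

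3. **Use 96-well plates.** At 200 µL each, 8 mL fills 40 wells. Any larger vessel should also match cells per area, calculated as concentration × volume ÷ growth area, or about 2 × 10⁶/cm² for a flat-bottomed well. Whether contact or a soluble factor sustains expression is unknown.

4. **Feed without diluting.** Crowded blasts consume medium rapidly. Follow its color and their viability, and replace spent medium with an equal volume of fresh medium.

5. **Restimulate both genotypes at the same high density.** Where dilution is unavoidable, postpone it until the last moment and shorten the assay, since expression can fall within hours.

6. **Confirm the target.** Stain parallel wells when restimulation begins and ends. Equal cytokine output argues against a role for VISTA in this assay only if the wild-type cells actually displayed it.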